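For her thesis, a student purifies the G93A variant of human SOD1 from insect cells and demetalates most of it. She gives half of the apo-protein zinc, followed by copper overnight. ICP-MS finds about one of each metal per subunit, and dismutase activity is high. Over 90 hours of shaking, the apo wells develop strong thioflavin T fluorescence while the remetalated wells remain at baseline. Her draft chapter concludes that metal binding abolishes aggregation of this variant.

**1. What can she claim from these data?**

She can say that the remetalated preparation showed no rise in fluorescence over 90 hours, adding that metal binding has not been distinguished from modification during remetalation. SOD1 has free cysteines, and copper can catalyze their irreversible oxidation. Protein altered in this way can be fully loaded and active, yet fail to aggregate even where cell-metalated SOD1 does. Partial protection could therefore look complete.

**2. Which experiments does she need?**

The essential ones are a thiol count and a control that avoids or undoes remetalation. She should retrieve her untreated protein and measure its metals, since its copper sites may be underfilled.

She should then label untreated, apo and remetalated protein at 0.5 mg/ml, using 3 mM newly dissolved 5 kDa maleimide-PEG in 1% SDS, pH 7, for three hours at 37 °C. SDS-PAGE shows one upward step per labeled cysteine. The untreated sample sets the standard, as buried cysteines may not react fully. Fewer steps call for an intact mass measurement, looking for +32 or +48 Da, and for relabeling after reduction and removal of the reductant.

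Finally, she should shake untreated and remetalated protein side by side with a Teflon bead at 37 °C, either at pH 7 with 0.1 M TCEP or at pH 3 with 1 M guanidine. Lags usually last about 10 to 35 hours. She should also test remetalated protein that has been stripped a second time.

**3. How should the outcome shape her chapter?**

If the thiols remain and the second stripping brings aggregation back, she can attribute inhibition to the metals. Otherwise, she should build the chapter on untreated versus apo-protein, quoting the real occupancy. She should not declare oxidation the cause of the block. That evidence is correlational, copper content may also differ, and some variants without free cysteines still aggregate.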